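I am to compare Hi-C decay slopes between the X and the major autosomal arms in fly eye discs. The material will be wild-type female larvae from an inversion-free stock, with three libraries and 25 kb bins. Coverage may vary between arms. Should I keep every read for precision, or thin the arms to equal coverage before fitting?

Rearrangements could distort genomic distances, but this stock has the standard arrangement.

An X-to-autosome comparison in flies does make me ask whether something unaccompanied is being judged against something with a partner. Losing a neighbour can alter how the survivor folds. For the male X, simulations suggest that this flattens decay, probably by making the fibre more flexible, and equalising reads would leave that shift intact.

That requires a chromosome without its homolog, though. These larvae are female, so the X has two copies and pairs, as the autosomes do. There is no single-copy region for an unpairing simulation to explain, and ordinary depth matching is appropriate.

I'll take the second route. I will downsample raw cis counts, balance each chromosome without the first two diagonals, fit the median curves on log-log axes over 50–375 kb, and compare arms across the three libraries.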